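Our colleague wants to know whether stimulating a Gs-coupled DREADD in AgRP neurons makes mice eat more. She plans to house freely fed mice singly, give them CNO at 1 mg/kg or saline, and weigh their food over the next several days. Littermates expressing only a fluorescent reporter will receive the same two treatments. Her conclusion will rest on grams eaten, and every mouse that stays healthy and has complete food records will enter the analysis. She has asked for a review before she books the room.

The plan is sound. A Gs-DREADD in these neurons causes trouble when someone uses c-fos to decide whether it worked. Two hours after CNO it raises phosphorylated CREB (pCREB) with no detectable increase in c-fos, so a c-fos screen can discard a good construct or mice that responded. Here, no activity marker is used to judge the receptor or select the animals. The question is about eating, and she measures eating directly, so she needs no pCREB stain to answer it.

She should proceed as follows.

1. Choose the primary outcome in advance, such as cumulative intake over the first 24 hours. Set group sizes from the smallest feeding effect worth detecting and the variation in intake between mice. A staining effect size has no bearing on that calculation.

2. Accustom the mice to single housing, handling and injections, and record baseline intake for several days.

3. Randomly assign mice within each expression group to CNO or saline, balancing sex and body weight. Separate treatment groups suit this receptor, since its effect on feeding lasts for days and could carry over in a closely spaced crossover.

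4. Inject everyone at the same time of day, with the treatments coded so that the person weighing the food cannot tell them apart.

5. Weigh the food at fixed times, for example at 2, 4 and 24 hours and daily thereafter. Collect spilled crumbs and subtract them from the apparent intake.

6. Test whether the difference between CNO and saline is larger in receptor-expressing mice than in reporter-only mice. This comparison separates the effect of the receptor from any effect of the drug alone.

7. Apply the stated rules on health and missing records equally to all four groups, and report the effect with its confidence interval.

She should book the room and run the feeding study as designed.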